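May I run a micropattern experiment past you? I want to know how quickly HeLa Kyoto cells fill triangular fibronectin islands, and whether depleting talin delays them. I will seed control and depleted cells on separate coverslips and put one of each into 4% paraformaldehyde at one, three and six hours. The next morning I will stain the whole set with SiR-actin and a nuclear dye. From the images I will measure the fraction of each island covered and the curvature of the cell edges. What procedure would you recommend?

Your plan is sound, and SiR-actin is the right stain for it.

The probe causes trouble when HeLa cells are alive in it. They then develop blebs and bright actin aggregates within hours, even at low doses and faster with verapamil. That is why live films of spreading are better done with SiR-XActin.

Your cells go into paraformaldehyde the day before they meet the dye. All their spreading takes place without it, and fixation preserves the shape they have reached. Whatever the mechanism of the live effect, there is no longer a working cell for the probe to disturb. SiR-actin stains fixed cells without accumulations, whereas SiR-XActin is dimmer in them at 500 nM and washes out quickly.

1. Seed control and talin-depleted cells at the same density, low enough that many islands receive a single cell.
2. At one, three and six hours, fix the designated coverslips in 4% paraformaldehyde for about fifteen minutes at room temperature.
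3. Rinse them in PBS and keep them in PBS in the refrigerator overnight.
4. In the morning, permeabilise as you normally do, and stain the set together with your usual concentrations of SiR-actin and nuclear dye for about an hour in the dark.
5. Rinse and image, exciting the actin stain near 652 nm and using the same settings across the set.
6. Select islands with one nucleus, trace each cell from its actin signal, and divide its area by the island's area. Fit an arc to each free edge to obtain its curvature.
7. Plot coverage and curvature against time for the two groups, using your independent seedings as replicates.

Go ahead with the SiR-actin you have, and read any lag in coverage in the depleted cells as a delay in their spreading.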